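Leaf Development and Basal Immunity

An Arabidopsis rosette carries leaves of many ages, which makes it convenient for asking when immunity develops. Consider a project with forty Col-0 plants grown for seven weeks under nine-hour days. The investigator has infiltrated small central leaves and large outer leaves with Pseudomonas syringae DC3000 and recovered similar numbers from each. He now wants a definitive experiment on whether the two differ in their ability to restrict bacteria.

Infiltrate an existing coronatine-deficient strain alongside wild-type DC3000, and base the main comparison on the mutant. The wild type can multiply equally in leaves of unequal resistance. The likely, though unproven, reason is that coronatine stimulates jasmonate signaling and weakens salicylic acid defenses within the tissue. More wild-type replicates would not remove that bias.

Choose adult leaves beyond leaf ten, with both ages from each plant. Young leaves should still be dividing over more than half their area, as judged with a cyclin B1 reporter. Mature leaves should be full-sized without senescence.

Deliver each strain at OD600 0.0002 in 10 mM MgCl₂ and confirm matching day-zero counts. After 48 hours, take eight samples per age and strain, each containing four discs from separate leaves. Perform three independent experiments.

For each strain, calculate young minus mature mean log₁₀ CFU/cm² with its confidence interval, then test the age × strain interaction. A positive difference confined to the mutant reveals extra resistance in mature leaves.

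Not every laboratory finds this pattern. Check it by measuring PR1 expression 24 hours after spraying water or 50 µM benzothiadiazole, expecting stronger induction in mature leaves.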